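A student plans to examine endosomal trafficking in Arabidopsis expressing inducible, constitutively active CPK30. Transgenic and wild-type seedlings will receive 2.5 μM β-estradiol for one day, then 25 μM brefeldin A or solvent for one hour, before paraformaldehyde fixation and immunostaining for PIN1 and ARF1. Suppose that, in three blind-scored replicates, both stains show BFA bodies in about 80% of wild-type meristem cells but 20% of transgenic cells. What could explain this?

Brefeldin A inhibits sensitive ARF guanine-nucleotide exchange factors, notably GNOM, which is needed to recycle PIN1 to the plasma membrane. In Arabidopsis roots, endocytosis continues while the trans-Golgi network and endosomes aggregate into BFA bodies. PIN1 is a membrane cargo that becomes trapped in these bodies, whereas ARF1 is a trafficking GTPase that marks Golgi and endosomal membranes.

The fall from 80% to 20% is best explained by active CPK30 disrupting the endosomal trafficking needed to form BFA bodies. Reduced PIN1 endocytosis alone would deplete the bodies of PIN1 but leave them visible with ARF1, so losing both signals points to an effect on the compartments themselves.

Could the kinase simply displace ARF1 from endosomes, hiding bodies that still form? If that were all it did, PIN1, which is embedded in the membrane, would still reveal them. Instead, PIN1 shows the same fall, so a misleading ARF1 marker does not account for the result. Both genotypes received estradiol, which controls for the inducer, and blind scoring across three replicates makes scoring bias or chance unlikely.

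A plausible mechanism is that CPK30 phosphorylates regulators of vesicle budding, endosome movement or ARF activity, although these data do not identify its target. The supported conclusion is that constitutive CPK30 activity strongly suppresses BFA-induced endosomal aggregation in meristem cells.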